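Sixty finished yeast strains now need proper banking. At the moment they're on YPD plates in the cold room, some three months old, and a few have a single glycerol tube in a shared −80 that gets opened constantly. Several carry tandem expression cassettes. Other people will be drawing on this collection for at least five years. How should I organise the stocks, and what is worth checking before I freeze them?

I'd make a two-tier bank, with master stocks that are rarely touched and working stocks for everyday use. Start soon, because ageing plates lose viability and can accumulate variants.

First, patch every plate onto fresh medium and freeze a provisional stock. Then streak for single colonies, using the old glycerol where it was made close to verification. Keep selection on for episomal plasmids. Check one colony per ordinary strain and about three per tandem strain, since repeats can recombine out.

- Confirm identity by PCR across the edit or integration junctions, sequencing any small edits.
- Check markers, loss of any editing plasmid, and purity by colony appearance and microscopy.
- For tandem strains, measure copy number by qPCR or digital PCR against a single-copy gene, and check expression. Junction PCR will miss lost copies.
- Consider whole-genome sequencing for the parents and most valuable strains.

Grow each chosen clone to late log or early stationary phase in YPD or selective medium, without inducing expression. Mix 700 µl of culture with 300 µl of sterile 50% glycerol in screw-cap cryovials and freeze at −80 °C. Save a pellet from the same culture, so the final copy number describes what you actually banked.

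Make two masters and three working vials per strain. Put the masters in separate, quiet, alarmed freezers, ideally in different buildings. The shared freezer will do for working stocks if they sit at the back. After a week, streak a working vial of each strain, and keep the old plates and tubes until it passes.

Give each strain a permanent number on freezer-proof labels, linked to a shared record of parent, genotype, map, test results, date and box position. Put one person in charge of the masters.

Ask users to scrape vials on dry ice without thawing them and to restreak for each project. Replace working stocks directly from a master, rechecking copy number for the tandem strains.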